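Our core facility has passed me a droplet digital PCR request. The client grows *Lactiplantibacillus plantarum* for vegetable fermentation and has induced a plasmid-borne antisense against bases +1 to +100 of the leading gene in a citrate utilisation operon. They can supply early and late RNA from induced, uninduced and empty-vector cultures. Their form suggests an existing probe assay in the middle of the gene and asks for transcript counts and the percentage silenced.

Counting droplets won't rescue an assay in the wrong place. If the message is cut where the antisense binds and its tail persists, that tail lights a droplet just as an intact molecule does. Their mid-gene assay could precisely report no change despite strong silencing. Moving wholly into the bound region would count antisense and plasmid instead.

First, then, I'll build the principal assay with a primer on each side of the antisense endpoint, forward near +20 and reverse near +170. The probe can sit between +100 and the reverse primer. Only cDNA running through both primer sites should score.

Second, I'll keep their assay for comparison and add ones near +250 to +370 and in each following gene. An assay from transcribed vector sequence into the insert will track the antisense.

Third, I'll make random-primed cDNA after DNase treatment, using both sampling times because the effect may wear off.

Fourth, I'll convert counts to concentration as −ln(fraction of negative droplets) divided by droplet volume. With no Ct values, the fraction remaining is the induced target-to-reference ratio divided by the uninduced ratio. Percentage silenced is 100 times one minus that fraction, and every assay gets its own row.

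Fifth, I'll challenge the principal assay. Plasmid without chromosomal contamination should look like a blank, and empty-vector counts should be indifferent to inducer. I'll also pool induced and uninduced RNA equally before making cDNA. Its concentration should land midway between theirs, and a lower value would warn me that antisense interferes with detection.

My report will describe a drop restricted to the boundary as local, and flag any affected later genes as possible contributors to a phenotype. If antisense appears but nothing drops, I'll recommend measuring protein or activity for a translational block.

I'll also explain that surviving tails are not well established and that labs have had differing outcomes. Comparing the boundary and mid-gene counts will check whether it matters in their organism.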